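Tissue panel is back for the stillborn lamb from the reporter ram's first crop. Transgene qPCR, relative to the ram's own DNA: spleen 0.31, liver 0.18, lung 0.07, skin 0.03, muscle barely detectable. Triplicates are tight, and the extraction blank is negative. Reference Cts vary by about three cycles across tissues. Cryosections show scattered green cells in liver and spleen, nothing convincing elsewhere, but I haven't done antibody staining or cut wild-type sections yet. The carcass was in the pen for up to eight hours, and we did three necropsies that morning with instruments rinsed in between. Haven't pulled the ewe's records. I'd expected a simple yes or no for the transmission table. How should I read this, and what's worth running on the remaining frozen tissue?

This looks most like a non-transgenic lamb carrying blood cells from a transgenic twin, which occasionally happens in sheep. An inherited transgene should read about equally everywhere, whereas this tracks blood-forming tissue. Enter it as unresolved, suspected chimera, and pull the ewe's records for littermates and her genotype.

Instrument carryover is next likeliest, so check the necropsy order. Decay is a poorer fit, and the green cells could be autofluorescent macrophages.

Re-extract the interiors of spleen, liver and muscle using fresh blades, then run droplet PCR and microsatellites alongside the parents, littermates and that morning's other carcasses. A sibling's alleles persisting in clean spleen, with muscle nearly negative, support chimerism, while a vanishing signal indicates carryover. Either counts as non-transmission. If it remains unclear, stain for GFP and CD45 beside wild-type sections.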